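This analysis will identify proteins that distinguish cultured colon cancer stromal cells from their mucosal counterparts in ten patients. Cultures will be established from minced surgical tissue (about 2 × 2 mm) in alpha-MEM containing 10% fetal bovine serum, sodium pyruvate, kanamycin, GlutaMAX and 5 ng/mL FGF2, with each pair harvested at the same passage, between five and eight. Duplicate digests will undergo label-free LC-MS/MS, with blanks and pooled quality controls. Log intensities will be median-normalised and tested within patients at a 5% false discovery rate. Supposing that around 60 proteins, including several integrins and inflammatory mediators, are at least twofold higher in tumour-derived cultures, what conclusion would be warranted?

Because your fragments are unsorted, it is fair to ask whether leukocytes or endothelial cells could supply the integrins and inflammatory proteins. They would have to persist through at least five passages, preferentially in tumour cultures, across most of your patients. Lymphocytes and granulocytes die or wash away, macrophages divide little and tend to stay behind at trypsinisation, and endothelial cells compete poorly with fibroblasts in this medium, even with FGF2. Five splits at roughly 1:3 would dilute a non-dividing population more than 200-fold, so contamination is unlikely to explain your list. You can check the existing data for CD45, CD31, von Willebrand factor and EpCAM, and for leukocyte integrins such as ITGB2.

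Culture itself also changes the cells, since serum, plastic and FGF2 alter fibroblast activation and select the cells that grow best. However, both members of each pair receive the same conditions and are harvested at the same passage. This limits how far you can extrapolate to tissue, but your question is explicitly about cultured cells, and a consistent difference still traces back to their origin.

You would be warranted in concluding that cultured tumour-derived stromal cells differ from their matched mucosal counterparts, with around 60 proteins at least twofold more abundant, including adhesion and inflammatory proteins, and that this difference is present after five to eight passages. That is consistent with a cancer-associated fibroblast phenotype and gives you a sound candidate list, with a few false discoveries expected. Showing that the same proteins are raised in tumours, or that they affect cancer behaviour, would take tissue staining and functional experiments.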